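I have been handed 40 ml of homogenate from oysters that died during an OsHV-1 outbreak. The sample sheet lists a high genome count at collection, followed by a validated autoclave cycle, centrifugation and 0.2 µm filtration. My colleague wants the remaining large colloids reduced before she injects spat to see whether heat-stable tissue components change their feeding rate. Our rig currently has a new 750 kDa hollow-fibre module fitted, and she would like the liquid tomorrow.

Would a little leakage matter here? With fresh, heavily infected tissue it would, since roughly one genome in twenty can get through these fibres, and the accompanying live virus can kill about as well as the starting material. This batch has been autoclaved, however, so whatever viral material crosses cannot infect. I have no reason to change modules or arrange a survival assay to choose a cutoff. I will run it at 750 kDa, collect the permeate, bring it back to 40 ml with clean seawater and hand it over.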